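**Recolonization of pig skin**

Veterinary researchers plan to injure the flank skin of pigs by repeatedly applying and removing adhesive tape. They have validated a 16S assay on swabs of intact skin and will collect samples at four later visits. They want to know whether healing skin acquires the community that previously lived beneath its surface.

Set the reference depth separately from the injury depth. A fresh wound may yield mostly contaminants, making recovery look falsely poor. Human buttock skin suggests about 10 strips for the reference and 15 for injury, but findings are mixed and may not transfer to pigs. Run 16S qPCR after 0, 5, 10 and 15 strips, and choose the deepest level reliably above blanks. Sample each baseline depth on its own patch on one flank. Wound one patch per visit on the other, and compare each with that animal's surface and deep baselines.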